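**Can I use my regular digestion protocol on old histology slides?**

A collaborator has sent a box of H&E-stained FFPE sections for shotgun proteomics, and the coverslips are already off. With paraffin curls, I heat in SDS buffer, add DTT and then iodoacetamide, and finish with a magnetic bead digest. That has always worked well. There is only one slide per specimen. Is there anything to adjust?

**Best answer:** Yes, do the SP3 bead clean-up before adding DTT or iodoacetamide. With H&E material, your sequence can throw away up to 80% of the yield. Eosin is the suspect, though that is unproven.

Bind the untreated lysate's proteins at roughly 70% acetonitrile. Rinse with 70% ethanol twice and acetonitrile once, resuspend in ammonium bicarbonate, and then reduce, alkylate and digest. Expect about what unstained tissue gives.

The evidence is narrow, so try both sequences on expendable sections. Compare total peptide, because identification counts at equal loading will look alike.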